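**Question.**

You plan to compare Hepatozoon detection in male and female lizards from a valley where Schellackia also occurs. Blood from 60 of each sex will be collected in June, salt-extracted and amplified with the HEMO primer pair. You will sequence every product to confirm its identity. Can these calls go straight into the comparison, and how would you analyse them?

**Model answer.** Scoring a possible mixture from one PCR raises the question of unequal recovery, which can make real sequences seem absent. Draft bacterial genomes, for instance, lose transfer RNA genes because short reads cannot assemble the repeats that hold them.

For one parasite to mask another, however, the primers must copy the rival. HepF300/HepR900 do, preferring eimeriorinids such as Schellackia, so their clean Schellackia trace leaves Hepatozoon status unknown. This survey uses HEMO, the hemogregarine-specific pair that resolves exactly that uncertainty.

The calls can therefore go straight in, with no additional test for masking. Score confirmed Hepatozoon products as positive and negative reactions as "not detected". Report detected prevalence for each sex with confidence intervals, and compare the two by Fisher's exact test.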